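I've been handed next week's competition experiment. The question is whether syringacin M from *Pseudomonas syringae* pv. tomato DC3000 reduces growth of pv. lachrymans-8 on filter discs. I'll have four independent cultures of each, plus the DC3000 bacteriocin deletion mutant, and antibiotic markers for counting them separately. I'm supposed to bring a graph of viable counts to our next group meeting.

My first instinct is to leave the discs on agar for two days, but this pair shows no bacteriocin effect that way. Mitomycin C is no dependable rescue, since transcripts can rise without suppression following. What I need is drying followed by regrowth.

On Monday at 5 p.m., I'll mix lachrymans-8 1:1 with wild type, and separately with the mutant, at OD600 0.01. I'll spot 5 µL per 6 mm disc on King's B topped with 0.5% agar containing 1 mM CaCl₂. Calcium helps the purified protein. Its value on discs is uncertain, but I'll keep it in.

On Tuesday at 9 a.m., after 16 hours at 28°C, comes the step that matters most. Half the discs from each mixture come off the agar and spend four hours at room temperature in a sealed box holding saturated MgCl₂, which gives 32.5% relative humidity. The rest stay undried. I should expect only about one producer cell in a hundred to survive.

At 1 p.m., every disc moves to a fresh overlaid plate and goes back into the incubator. On Wednesday at 5 p.m., 48 hours after spotting, I'll resuspend the cells and plate dilutions selectively for both strains.

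Could I dry just the producer? That would assume drying works by releasing the protein. It probably does, but it could mainly concentrate the protein or weaken the target, so I'll keep the strains together.

Before interpreting anything, I'll check that wild type and mutant have rebounded similarly. A drop from undried to dried discs won't answer the question, because drying is lethal in itself. I'm looking for fewer lachrymans-8 with wild type than with the mutant under the same treatment, and I expect survivors.

I'll graph those two mixtures side by side for each treatment, and set up the humidity box today.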